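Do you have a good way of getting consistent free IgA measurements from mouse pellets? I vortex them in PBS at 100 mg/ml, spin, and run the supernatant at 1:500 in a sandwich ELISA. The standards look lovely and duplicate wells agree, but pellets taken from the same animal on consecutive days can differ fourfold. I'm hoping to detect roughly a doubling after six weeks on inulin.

Your best gain will come from averaging several days per mouse. With good standards and duplicates, the likeliest cause is real variation between pellets, as secretion, transit and water content all fluctuate. Collect two or three fresh pellets in an empty cage at the same hour on three consecutive days, avoid urine, and freeze promptly at -80°C. Inulin can change stool water, so dry a weighed portion and report IgA per gram of dry stool.

Incomplete extraction comes next, because vortexing leaves lumps. Keep your 100 mg/ml, but soak for 15 minutes in cold PBS with protease inhibitors, mash with a pestle, and shake for 20 minutes at 4°C. Spin at 12,000 g for ten minutes and freeze the supernatant in single-use aliquots. Also run a few high and low extracts at 1:250, 1:500, 1:1,000 and 1:2,000. Corrected values should agree within about 20%; otherwise, work in the range where they do.

To find the source quickly, mash several pellets together, split the paste three ways and extract separately. If these agree within about 20%, the swings come from sampling. If they don't, fix the extraction first.

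A doubling should be detectable. Sample at baseline and week six, run each mouse's samples on one plate with a pooled reference extract, and compare log concentrations against controls, adjusting for baseline. Averaging three days cuts independent daily noise by about 40%. Ten to twelve mice per group is a reasonable starting point, but check that against your own variance, spread them over several cages and account for cage in the analysis.

If it remains noisy, extend to five days and measure caecal IgA at the end. Weigh the caecal contents and a timed stool collection too, since inulin can increase bulk and hide a rise in total IgA output.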